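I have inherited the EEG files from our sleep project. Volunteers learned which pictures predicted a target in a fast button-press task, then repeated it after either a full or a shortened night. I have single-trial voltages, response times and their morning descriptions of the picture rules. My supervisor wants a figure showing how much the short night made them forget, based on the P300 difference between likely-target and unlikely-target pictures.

Before I label an axis "forgetting", I need to know what this difference measures. A tired volunteer could remember every picture and rarely bother to prepare. If the larger P300 belongs to prepared trials, the score would shrink with memory intact.

I'll begin by giving each picture followed by a detected target its response time. Within each sleep group, I'll separate early and late blocks, and those who could describe the rules from those who couldn't. I need parieto-occipital amplitude at 300–600 ms, plus the central contingent negative variation at 600–900 ms to follow preparation. I must confirm that targets arrive after both windows.

Two questions then decide the figure. Does the picture matter when speed is equal? For each unlikely-target trial, I'll find that person's unused likely-target trials within 5 ms in response time and take the one closest in the session. I'll average likely minus unlikely amplitude, then redo it at 10 and 15 ms.

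Does speed matter when the picture is the same? I'll cut each person's likely-target trials into thirds by response time, pair fastest with slowest, and average fast minus slow amplitude. If unaware volunteers show this too, I should suspect plain alertness.

Both estimates go beside the raw difference, with intervals from resampling whole participants. Cluster-based permutation tests will cover other channels and latencies. I'll also check response time overlap, residual imbalance and whose trials survive, since people ignoring the pictures match most easily. Any cross-person pairs get dropped in a rerun. Unlikely targets are probably too rare for dependable personal scores.

If matching erases the effect and speed brings it back, my axis says "cue use", and retention must come from the morning descriptions. If it persists at all tolerances, I can claim sensitivity beyond speed. I can't prove causation this way or exclude a small memory signal. Other groups report mixed results, so I have to check ours before drawing anything.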